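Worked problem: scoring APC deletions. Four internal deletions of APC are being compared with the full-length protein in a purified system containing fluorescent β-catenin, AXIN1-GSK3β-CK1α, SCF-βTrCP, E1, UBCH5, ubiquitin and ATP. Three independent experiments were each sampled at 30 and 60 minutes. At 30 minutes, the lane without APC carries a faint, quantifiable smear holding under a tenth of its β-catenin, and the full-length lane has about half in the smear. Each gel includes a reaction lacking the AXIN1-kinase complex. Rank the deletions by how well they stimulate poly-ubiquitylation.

Quantify the existing gels, placing each deletion on a scale that runs from no APC to full-length APC. These reactions can be used as they stand.

The reason lies in the reference lanes. Such assays mislead when fully active AXIN1-kinase complex modifies much of the substrate unaided. If half is converted without APC, no protein can stimulate more than twofold, and partly active variants can look dead. The remedy in that case is to slow GSK3 in every comparison tube, starting near 5 µM CHIR-99021 at 5 mM ATP for 30 minutes. Here, however, conversion without APC is below a tenth and still measurable, while full-length APC raises it fivefold or more and leaves substrate over. Intermediate activities have ample room to show, so no inhibitor is needed.

1. Measure the β-catenin fluorescence in each lane and subtract the gel background. A ubiquitin signal would also count free chains and modified APC.
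2. Using the reaction without AXIN1-kinase complex as a guide, draw one boundary just above the mono- and di-ubiquitylated bands. APC produces shorter chains on more molecules, so a higher boundary could undercount active proteins.
3. Calculate f as the signal above that boundary divided by the total β-catenin signal in the lane.
4. Within each experiment, score the 30-minute samples as [f(deletion) − f(no APC)]/[f(full length) − f(no APC)]. Zero means no stimulation, and one means full stimulation.
5. Report the mean and spread of the three scores, grouping deletions that the replicates cannot separate.
6. Confirm the order in the 60-minute samples, and check by phosphodegron immunoblot that phosphorylation follows the same pattern.

A score near one establishes normal activity among these purified components only. APC lacking its β-catenin-inhibitory domain, for example, can pass this test and still fail in cells.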